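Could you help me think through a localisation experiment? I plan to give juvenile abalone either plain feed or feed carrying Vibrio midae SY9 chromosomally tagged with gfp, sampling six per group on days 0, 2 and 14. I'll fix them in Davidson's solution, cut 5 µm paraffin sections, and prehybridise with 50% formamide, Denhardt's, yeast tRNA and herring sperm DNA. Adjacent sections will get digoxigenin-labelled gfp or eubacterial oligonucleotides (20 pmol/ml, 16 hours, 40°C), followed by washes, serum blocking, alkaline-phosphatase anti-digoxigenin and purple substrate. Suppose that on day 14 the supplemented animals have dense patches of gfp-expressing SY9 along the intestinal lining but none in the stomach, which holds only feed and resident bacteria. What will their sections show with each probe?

The gfp probe should give purple patches along the intestinal lining of the day 14 supplemented animals and no specific signal in the stomach. On adjacent sections, the eubacterial probe should stain those same patches, along with other intestinal bacteria and the resident bacteria in the stomach. Plain-fed and day 0 animals should be gfp-negative, with eubacterial signal wherever their own flora lies.

The difference comes from the targets. The gfp oligonucleotide recognises a sequence carried only by your tagged strain, and expressing cells provide transcripts for it to bind. The eubacterial probe recognises conserved 16S rRNA, present in both SY9 and the residents. Because rRNA is much more abundant than gfp mRNA, expect the eubacterial stain to be stronger, with the gfp signal clearest where cells are densely packed. Loss of GFP fluorescence during processing is irrelevant, since you are detecting nucleic acid.

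Could feed particles or gut tissue turn purple nonspecifically and make the stomach look positive? Probe or antibody would have to remain stuck despite your blocking and washes. Denhardt's, tRNA and herring sperm DNA occupy nonspecific binding sites, formamide discourages mismatched pairing, and serum limits antibody sticking. The gut's own alkaline phosphatase should also be largely inactivated by acidic fixation, paraffin processing and the long hybridisation. Any faint residual colour would appear in plain-fed animals too, as they have the same tissues and base feed, so it is unlikely to be confused with dense bacterial patches found only after supplementation.

You should therefore see an intestine positive with both probes and a stomach positive only with the eubacterial probe, placing SY9 at the intestinal lining. The patch outlines will match closely, though not cell for cell, because neighbouring 5 µm sections contain different bacteria.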